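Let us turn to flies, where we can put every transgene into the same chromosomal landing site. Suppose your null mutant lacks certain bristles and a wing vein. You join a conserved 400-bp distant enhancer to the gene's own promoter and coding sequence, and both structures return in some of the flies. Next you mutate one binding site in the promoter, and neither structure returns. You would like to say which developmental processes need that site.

Before you answer, rebuild both transgenes with several kilobases of native sequence around that enhancer. A shared landing site controls for position, but a bare core may still be only just sufficient. Remove one helpful input, and a process fails that a fuller enhancer could have sustained. Score the fraction of flies rescued for bristles and for veins separately, and interpret the mutation on whichever fragment comes closest to wild type for both. If veins now survive the mutation, they can form without that site. No length is guaranteed, so compare at your own locus.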